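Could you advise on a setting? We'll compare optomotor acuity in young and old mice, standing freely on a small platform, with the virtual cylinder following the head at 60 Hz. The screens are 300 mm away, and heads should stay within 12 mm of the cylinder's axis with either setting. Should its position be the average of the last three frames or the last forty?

Most people would fear that lag distorts spatial frequency, but 12 mm in 300 gives a passing error of only about 4%. I'd look instead at the fact that the animal watches a scene that its own movements control. When a correction is abrupt enough to provoke a response, that response gets corrected too, and the exchange can become self-sustaining.

With three frames, a head movement makes the stripes on one side swell suddenly. This can startle a mouse, probably as an approaching object would, and its flinch shifts the cylinder again. Acuity could read low, and if one age group is jumpier, you might credit the difference to eyesight.

Start with forty frames, about 0.7 seconds, smoothing only the centre. Treat that as provisional. Record head and centre positions in live mice of both ages, and widen the window gradually until flinches and shifts stop triggering each other. Then test both groups at that one setting.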